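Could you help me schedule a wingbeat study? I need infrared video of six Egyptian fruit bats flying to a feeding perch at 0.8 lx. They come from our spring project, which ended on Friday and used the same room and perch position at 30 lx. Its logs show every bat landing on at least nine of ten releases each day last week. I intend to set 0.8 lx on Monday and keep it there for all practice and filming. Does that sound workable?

Yes, go ahead at 0.8 lx on Monday. Starting at the filming level causes trouble when naive fruit bats must discover a perch's location in near darkness, probably because they normally learn a room by sight. Your bats were landing reliably on this very perch under good light last week. They already know where it is, so another lit stage would add little.

Check the perch against its spring position and leave the other furnishings alone, because even a 15 cm displacement can cause many misses in dim light. Put the cameras outside the flight paths. Vary the release point, give three minutes of rest after each landing, and distribute inaccessible food so that odor does not single out the perch.

Begin filming each animal for analysis once it lands on 80% of releases on two consecutive days at 0.8 lx. Expect somewhat lower success and more circling than in spring. A landing after repeated approaches should count, although you should flag direct flights separately for your wingbeat measurements.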